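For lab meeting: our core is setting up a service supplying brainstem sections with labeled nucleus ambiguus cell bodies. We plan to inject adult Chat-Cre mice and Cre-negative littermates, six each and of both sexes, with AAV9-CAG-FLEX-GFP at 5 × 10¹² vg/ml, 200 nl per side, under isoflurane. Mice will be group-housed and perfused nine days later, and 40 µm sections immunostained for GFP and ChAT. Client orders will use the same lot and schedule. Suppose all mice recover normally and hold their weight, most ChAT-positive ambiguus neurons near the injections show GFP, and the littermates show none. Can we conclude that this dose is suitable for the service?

Each side receives 200 nl at 5 × 10¹² vg/ml, which is 10⁹ genomes, an ordinary dose for a local brain injection. The product is fixed tissue with labeled cell bodies, so I need to ask what could spoil that by day nine.

My first concern is toxicity, since strong CAG-driven GFP expression can damage neurons. That injury, and any adaptive immune response, generally builds over several weeks, while at nine days expression is still rising. This pilot would say little about a six-week experiment, but client animals get the same lot and are perfused on the same day, so later damage cannot reach their sections.

Could I be looking only at survivors? The fraction of ChAT-positive cells with GFP would not reveal neurons that had disappeared. However, ambiguus neurons drive the pharynx, larynx and esophagus, and a mouse that cannot swallow properly loses weight within a day or two. Normal recovery and stable weight after bilateral injections argue against extensive loss. Subtle loss remains possible, but would hardly compromise sections supplied for their labeled cell bodies.

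Nine days might also be too short for good labeling. That would matter for filling distant terminals, but these are immunostained somata, and most are already positive. Leak from the FLEX cassette should appear in the six Cre-negative littermates, and it does not. As for spread, 200 nl in an extracellular fraction of about one fifth could occupy a cubic millimeter, so some neighboring cholinergic neurons may be labeled. The ambiguus remains identifiable by position and ChAT staining, so they would not defeat the purpose.

With both sexes represented and the pilot matching production, I see little risk in this dose for supplying labeled ambiguus cell bodies. Given those results, I would conclude that it is suitable for this lot and nine-day schedule, and start the service as planned.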